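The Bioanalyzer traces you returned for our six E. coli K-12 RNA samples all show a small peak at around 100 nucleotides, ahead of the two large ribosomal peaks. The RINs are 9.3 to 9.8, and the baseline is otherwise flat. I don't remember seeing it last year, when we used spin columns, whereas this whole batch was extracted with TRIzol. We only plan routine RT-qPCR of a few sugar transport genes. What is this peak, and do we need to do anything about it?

That peak is almost certainly tRNA (about 75 to 90 nucleotides) together with 5S rRNA (120 nucleotides), and you don't need to do anything about it. TRIzol recovers these normal small RNAs, whereas standard spin columns lose most RNA below about 200 nucleotides, which explains the difference from last year. Your high RINs and flat baselines show that the samples are intact, and the small RNAs won't interfere with RT-qPCR.

Go ahead as planned, with DNase treatment if you haven't already done it and a no-RT control, since TRIzol preparations often carry some genomic DNA. Keep your comparisons within this batch where possible, because the extraction method can affect relative recovery.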